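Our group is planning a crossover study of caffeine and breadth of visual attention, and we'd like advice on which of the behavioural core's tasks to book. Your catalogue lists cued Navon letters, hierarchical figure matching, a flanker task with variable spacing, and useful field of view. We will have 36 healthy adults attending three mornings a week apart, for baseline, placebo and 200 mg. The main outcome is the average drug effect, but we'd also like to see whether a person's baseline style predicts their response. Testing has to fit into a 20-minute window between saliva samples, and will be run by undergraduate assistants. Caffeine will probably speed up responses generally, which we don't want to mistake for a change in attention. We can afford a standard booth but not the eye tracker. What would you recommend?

I'd book the flanker task with variable spacing, in the standard booth, and give it the whole window. The fall in interference with distance gives you a measure of breadth that you can distinguish from general speeding, and the central target makes eye tracking unnecessary.

1. Use three spacings, such as 1, 2 and 4 degrees, randomly mixed, with 60 congruent and 60 incongruent trials at each. At about two seconds per trial, this takes 12 minutes, leaving room for practice and breaks. Keep displays under 200 ms to limit eye movements, and pilot to confirm that interference falls across your spacings.
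2. Run baseline first to absorb early learning, then counterbalance placebo and caffeine, with 18 people per order. Use identical coded capsules and give the assistants a script.
3. Start testing about 45 minutes after dosing, at the same time each morning. Ask for 12 to 24 hours without caffeine, and record sleep and habitual intake, since regular users may partly be showing withdrawal relief.
4. Make the drug by congruency by spacing interaction your primary test. Analyse log response times so that proportional speeding cancels out, and check errors for a speed-accuracy trade-off.

With 36 people, you have about 80% power for a standardised within-person effect of 0.48. Treat the baseline question as exploratory, because you can only dependably detect correlations of about 0.45, and individual interference scores are noisy. Use baseline to predict caffeine minus placebo, since predicting change from that same baseline builds in a spurious correlation.

Cued Navon letters would be better if your hypothesis is really about global versus local priority, although cueing adds switching demands. Useful field of view suits questions about peripheral detection, but it depends heavily on processing speed and healthy adults can reach ceiling. If by style you mean a preference for wholes or parts, add a few minutes of figure matching after the final baseline saliva sample. Do this even if you book Navon for the average drug effect, because matching preference holds up fairly well over a week, whereas a person's Navon bias shifts too much to be a good measure of style.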